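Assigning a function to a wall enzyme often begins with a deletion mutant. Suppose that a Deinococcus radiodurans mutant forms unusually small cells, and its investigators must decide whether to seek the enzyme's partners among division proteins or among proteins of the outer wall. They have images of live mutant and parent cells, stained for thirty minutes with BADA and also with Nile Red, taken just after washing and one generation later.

In live D. radiodurans, a half-hour BADA pulse marks the peripheral wall but gives almost no signal in septa, although these are growing. A dark mutant septum is therefore no evidence of a division defect. The useful information lies in how far the marked and unmarked regions subsequently extend.

Locate septa with Nile Red, and confirm that they start without green in both strains. This matters because the pattern is thinly documented and its cause is unknown. Each strain must also double at its normal rate and retain the label in place.

For each strain and time, choose about 40–50 freshly separated, symmetric pairs lacking new ingrowth, drawn from independent cultures. Measure a single cell's green arc and red-only septum in the early images. In the late images, measure the green and red-only portions of a daughter pair's outer boundary, leaving out the new partition.

Compare times using Mann–Whitney tests, and then compare the sizes of the gains between strains. A reduced red-only gain directs the search toward septum-derived wall, whereas a reduced green gain directs it toward the periphery.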